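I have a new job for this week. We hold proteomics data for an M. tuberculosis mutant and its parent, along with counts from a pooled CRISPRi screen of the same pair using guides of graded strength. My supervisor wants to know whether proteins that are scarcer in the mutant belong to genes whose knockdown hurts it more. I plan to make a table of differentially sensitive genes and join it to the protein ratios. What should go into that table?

The overlap will depend on which genes I label as unchanged. If I use only the area between the strains' fitness curves, I can miss genes that are already very sensitive in the parent and become more so in the mutant, since some show no dose response in these screens. A scarce protein from such a gene would then count against my supervisor's idea when it ought to count for it. I need a second score at the weak end of the curve.

First, I'll keep the flat, deeply depleted genes in the input. I'll use log2 fold changes with versus without inducer, estimated at 25 generations for both strains, and put predicted strength s on a scale of 0 to 1.

Then I'll run a Bayesian fit per gene and strain of f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M. My prior has to admit negative M so that a curve can be near its plateau from the outset. I mustn't fix f(0) at zero, because even the weakest targeting guide may repress.

Every gene gets an area and a value of f_mutant(0) − f_parent(0), where negative means minimal knockdown is predicted to hurt the mutant more. If the 95% posterior interval for either one excludes zero, the gene is a candidate. Each score can find genes the other doesn't, so I want their union.

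Many of the calls made only at zero could be shaky intercepts from bad fits. For each, I'll set the between-strain gap in its raw weak guides beside the gap for equally depleted guides from uncalled genes. If several guides consistently show a wider gap, that favours something specific to the gene over an artefact or a screen-wide shift.

I'll join the full candidate list to the protein ratios, with columns for direction, calling score and raw-guide support.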